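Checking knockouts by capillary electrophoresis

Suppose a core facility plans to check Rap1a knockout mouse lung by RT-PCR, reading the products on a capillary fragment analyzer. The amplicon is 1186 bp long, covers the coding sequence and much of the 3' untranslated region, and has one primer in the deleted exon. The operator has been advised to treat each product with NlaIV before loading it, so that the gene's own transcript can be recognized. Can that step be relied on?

Yes. In this amplicon, NlaIV cuts the product of the parent Rap1a gene into 213 and 973 bp fragments and leaves the products of its two retrocopies whole. The distinction rests on sequence, so it holds whether the fragments are separated in agarose or in a capillary.

The step is needed because a true knockout still yields a full-length peak. The retrocopies are spliced Rap1a messages that became DNA at other genomic sites. They are transcribed, carry both primer sites and are untouched by the deletion. In wild-type samples, their products run together with the parent's. A flat no-RT trace speaks only to DNA carryover and says nothing about RNA from the copies.

The procedure is as follows.

1. Prepare cDNA from DNase-treated knockout and wild-type RNA, with matching no-RT reactions, and amplify it.
2. Amplify a verified parental cDNA clone separately to provide a digestion control.
3. Divide every product in two, and incubate one portion with NlaIV under the supplier's conditions.
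4. Clean up or dilute both portions as the instrument requires, and run them with a kit whose sizing range includes 213 to 1186 bp.
5. Examine the pure parental control first. If full-length material remains, repeat the digestion, since uncut parent could be mistaken for a copy.
6. Confirm that the wild type shows both parental fragments, then look for them in the knockout.

Score the fragments themselves. Although the software reports an area for the uncut peak, that peak pools both copies and can include parent-copy heteroduplexes that resist cutting.

If the knockout shows parental fragments, regenotype the animal and repeat from fresh tissue to investigate misgenotyping, contamination or incomplete deletion. If it shows only the 1186 bp peak, report that parental transcript containing the targeted exon is undetected, and pass the sample.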